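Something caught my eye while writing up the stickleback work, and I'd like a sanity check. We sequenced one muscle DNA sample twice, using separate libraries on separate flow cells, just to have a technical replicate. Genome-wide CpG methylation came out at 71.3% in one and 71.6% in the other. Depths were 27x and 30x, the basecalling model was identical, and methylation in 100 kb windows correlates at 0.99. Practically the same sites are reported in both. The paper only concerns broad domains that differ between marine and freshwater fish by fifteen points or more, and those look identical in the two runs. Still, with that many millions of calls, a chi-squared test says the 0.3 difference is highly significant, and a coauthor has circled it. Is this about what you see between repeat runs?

Yes, that is normal, and it's very good agreement. Separate libraries and flow cells differ slightly in read length, read quality and which calls pass the confidence filter, and that is easily enough to move the global figure by a few tenths of a point.

The chi-squared test treats millions of calls as independent observations and asks whether the two proportions are exactly equal. Calls on the same read aren't independent, and no two runs are exactly alike, so at that sample size almost any difference comes out significant. What matters is its size, and 0.3 points is one fiftieth of the smallest effect you report. Your marine and freshwater comparison rests on variation among individual fish, which already includes this technical noise.

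I wouldn't sequence anything again or apply a correction. To settle your coauthor's query, I'd make three small edits:

1. Remove the chi-squared test and report the two percentages and the window correlation.
2. Add a supplementary scatter plot of the 100 kb windows from the two runs, with the identity line drawn and your domains highlighted, so reviewers can see the agreement at the scale you analyse.
3. Include a sentence such as: "Two independent libraries from one muscle DNA sample, sequenced on separate flow cells to 27x and 30x, gave closely matching genome-wide CpG methylation (71.3% and 71.6%; r = 0.99 across 100 kb windows)."

The replicate strengthens the paper, so carry on with the write-up.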